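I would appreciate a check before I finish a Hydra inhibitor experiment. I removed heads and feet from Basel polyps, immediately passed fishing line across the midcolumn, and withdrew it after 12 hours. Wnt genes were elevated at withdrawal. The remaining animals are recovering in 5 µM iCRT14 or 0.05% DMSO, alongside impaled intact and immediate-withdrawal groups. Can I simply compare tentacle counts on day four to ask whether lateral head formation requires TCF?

Yes, that comparison is appropriate. Such counts become uninformative when the animals would make no ectopic heads even without the drug. That happens with AEP, which induces Wnt genes after impalement but lacks the head-forming response of Basel and 105. You used Basel, so that concern does not apply. A further amputation is needed when seeking aboral heads by lengthwise threading, where the regenerating oral end suppresses them. Your transverse wounds need no extra cut.

Carry on as planned.

1. Keep the groups under the same conditions, with matching medium changes and solvent concentration in the drug and vehicle dishes.
2. Have someone code the dishes so that you score them without knowing the treatment.
3. Four days after injury, count ectopic tentacles on every animal. Include isolated tentacles and those on complete lateral heads, but exclude the normal crown regenerating at the oral end. Keep the zeros, and record any deaths separately.
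4. Look at the controls. Your amputated DMSO animals serve as the positive control and should form ectopic structures. The impaled intact animals should form essentially none. Immediate withdrawal should give fewer tentacles than the full 12 hours.
5. Compare the iCRT14 and DMSO counts with an analysis suited to count data, and report the difference with its uncertainty. Show individual animals, since responses range from one tentacle to a whole head.
6. Repeat with independent batches, using the frequency and spread from this run to choose the numbers.

If otherwise healthy animals make fewer ectopic tentacles in iCRT14, read that in the ordinary way, as support for TCF dependence. Report the Wnt measurement as confirmation that the animals responded to wounding, and base your conclusion about head formation on the counts.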